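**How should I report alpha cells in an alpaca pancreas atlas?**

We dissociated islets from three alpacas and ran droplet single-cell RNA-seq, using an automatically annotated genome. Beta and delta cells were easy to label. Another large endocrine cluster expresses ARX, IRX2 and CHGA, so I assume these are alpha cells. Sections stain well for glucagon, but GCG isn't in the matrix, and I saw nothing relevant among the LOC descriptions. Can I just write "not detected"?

**Best answer:** First check what the cluster's strongest markers actually encode. An imperfect annotation can give a gene an unrelated but valid symbol, which neither of your searches would catch. Horse tryptase, for example, appears to be labelled RET in an EquCab3.0 annotation. Dropout is also a poor explanation for completely losing a transcript as abundant as glucagon.

You have already identified the cells independently, so rank their markers by fold change and pick out names that seem out of place in an islet. Extract or translate each candidate's protein from your reference. Align it with human preproglucagon, which has about 180 residues, and with the protein its label implies. Look for similar length, high homology and a conserved glucagon region.

If one matches preproglucagon, check that its expression follows ARX and IRX2. Show both the inferred identity and the original symbol in figures, and fix the mapping before orthologue or pathway work.

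I don't know whether your reference has such an error. If nothing matches, rename nothing and check whether the gene model is missing.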